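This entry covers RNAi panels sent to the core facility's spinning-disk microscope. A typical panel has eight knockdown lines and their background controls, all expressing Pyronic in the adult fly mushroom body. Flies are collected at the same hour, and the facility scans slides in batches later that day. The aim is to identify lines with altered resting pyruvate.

1. Dissect in PBS with short, matched delays, because metabolism continues.
2. Give every brain 35 minutes in ice-cold 4% paraformaldehyde. Relative differences survive this, so live recordings, which would stagger collection, are unnecessary.
3. Rinse and mount identically, because the medium affects fluorescence.
4. Excite the donor and compare background-corrected YFP/CFP per brain, lobe by lobe. Higher values mean less pyruvate, since binding reduces FRET.
5. Include Ldh knockdown, which should lower Pyronic's γ-lobe ratio. Evidence for this preparation is limited, so confirm that shift on this instrument before trusting negatives.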